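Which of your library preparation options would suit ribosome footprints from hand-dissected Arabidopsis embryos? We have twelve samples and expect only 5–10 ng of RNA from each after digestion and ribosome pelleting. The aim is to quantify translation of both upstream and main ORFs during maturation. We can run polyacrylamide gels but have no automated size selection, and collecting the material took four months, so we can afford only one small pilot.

I don't supply kits, but I'd choose a ligation-free, template-switching prep with UMIs, such as Diagenode D-Plex Small RNA, because it tolerates very low input.

- Gel-purify about 20 to 38 nt, using markers in separate lanes and GlycoBlue for precipitation. A narrower cut loses short footprints (21 to 25 nt, vacant A-site), which can be enriched near start codons, so it may undercount uORFs relative to main ORFs. Your 5–10 ng is probably mostly rRNA, so expect far less back.
- Dephosphorylate with T4 PNK before tailing.
- Skip rRNA depletion to limit losses, sequence deeper, and set PCR cycles by qPCR.
- Pilot on 5 ng of identically processed seedling or silique material, checking unique coding reads and periodicity for short and long footprints. The bias may be slight and may not hold everywhere, so compare uORF/main ORF ratios with and without short reads.

Tailing blurs footprint ends, so if periodicity is too weak for uORF calling, use QIAseq miRNA after also phosphorylating the 5′ ends. Pool replicates to identify uORFs, then quantify per sample, with matched RNA-seq for translation efficiency.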